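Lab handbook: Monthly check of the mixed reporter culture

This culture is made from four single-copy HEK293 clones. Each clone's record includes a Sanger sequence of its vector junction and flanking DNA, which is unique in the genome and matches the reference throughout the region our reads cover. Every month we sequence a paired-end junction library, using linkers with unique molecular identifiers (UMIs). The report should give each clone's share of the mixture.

Most people would start with the standard BLAT run at 95% identity, and that is the right choice here. Such a cutoff can erase a clone whose flank differs from the reference, because its reads all fail together. These four flanks are known to match, so the filter will remove only scattered poor reads.

1. Save each UMI, then trim vector and linker, so that only genomic sequence is scored.
2. Align with BLAT at 95% identity, which leaves room for ordinary sequencing errors.
3. Require an exact match at the first three genomic bases and at least 60 aligned bases, to exclude doubtful junctions. List ambiguous hits separately so that they cannot create false sites.
4. Merge positions within about seven bases, because small alignment shifts can split one site.
5. Divide each site's distinct UMIs by the total across sites. UMIs keep distinguishing molecules when a large clone has used up the available fragment lengths.
6. Match the sites to the four records and report the fractions. With one copy per clone, these estimate cell shares directly.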